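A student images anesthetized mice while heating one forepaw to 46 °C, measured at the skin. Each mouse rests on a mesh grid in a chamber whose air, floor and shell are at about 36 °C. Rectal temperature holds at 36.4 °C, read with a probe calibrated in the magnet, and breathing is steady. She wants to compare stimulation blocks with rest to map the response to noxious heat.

**1. When can keeping a mouse warm spoil the resting baseline?**

This can happen when a heated floor must replace, through a small contact patch, the heat lost to cooler air. The patch exceeds core temperature by roughly the net heat deficit divided by the product of contact area and conductance per unit area. Belly skin may then reach 44–47 °C despite a normal rectal reading, passing the 40–42 °C at which heat nociceptors become active.

**2. Is that mechanism operating here?**

No. The air and walls are already close to core temperature, so there is little deficit to replace. The mouse lies on mesh, and nothing supporting it is hotter than its body. Its trunk skin should be near 36 °C, much as in an awake animal.

**3. How should she proceed?**

She should run the planned comparison. She can model the blocks with a suitable hemodynamic response, apply her usual motion and physiological checks, and test stimulation against rest across animals. The paw stimulus is in the noxious range, and the warming arrangement needs no change.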